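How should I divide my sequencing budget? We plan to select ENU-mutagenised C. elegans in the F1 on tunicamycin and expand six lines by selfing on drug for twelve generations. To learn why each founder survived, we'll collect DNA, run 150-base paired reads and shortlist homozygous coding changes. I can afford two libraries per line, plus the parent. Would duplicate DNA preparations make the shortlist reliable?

Best answer: Both preparations would come from the far end of the same long pedigree. Populations shift towards their most productive members, and replicates taken afterwards all inherit the shift. Cell biologists meet this when a line lacking a surface sugar is overtaken by sugar-producing cells of unknown origin, and every repeat of their binding assay agrees on the wrong answer.

In your lines, the vulnerable item is any mutation whose homozygotes leave no progeny. Once nothing maintains it, only about 6% of fertile animals carry it after five selfings. Your duplicates could match perfectly and both omit it.

Such a mutation may have helped your founder, because two recessive loss-of-function alleles in one pathway can protect an F1 that is heterozygous for both. Continued selection can fix the one that works alone when homozygous, and the essential partner is then probably lost. Nobody knows how frequent this is, but the resulting line can breed true and be rescued by one gene.

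Spend one library on the founder's earliest unbackcrossed descendants, freezing some alive, and the other on the late stock. Compare both with the parent. Keep heterozygous calls over a broad range of allele fractions, include essential genes, and leave early variants on the shortlist even when the late sample lacks them.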